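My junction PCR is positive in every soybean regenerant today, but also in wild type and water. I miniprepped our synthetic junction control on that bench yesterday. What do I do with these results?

Treat the run as invalid and keep all the plants, because it says nothing about which are edited. Yesterday's control plasmid is almost certainly the contaminant.

Discard the opened water, primer dilutions and master mix. Clean the bench, racks and pipette exteriors with fresh 10% bleach for ten minutes, then rinse. Set up elsewhere with clean pipettes, filter tips and fresh reagents, and run several water controls first. If they still amplify, replace the primer stocks.

Once the blanks are clean, repeat with wild type included. Re-extract any DNA opened on that bench, alongside an extraction blank. A PCR for the plasmid backbone can identify contaminated preps, provided your transformation vector lacks that sequence.

From now on, add the control last, in a separate area, diluted to about 1,000 copies per reaction.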